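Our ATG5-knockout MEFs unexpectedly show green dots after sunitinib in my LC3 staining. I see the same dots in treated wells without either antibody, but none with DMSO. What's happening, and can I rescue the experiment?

You're almost certainly seeing sunitinib itself. It is a fluorescent weak base that accumulates in lysosomes and shows up in the green channel. That explains why the dots need the drug but neither antibodies nor ATG5, and they give you no reason to doubt the knockout.

You can rescue the experiment by detecting LC3 with a far-red secondary such as Alexa Fluor 647, at around 1:500. First image your treated, antibody-free wells in far-red to confirm that the channel is clean at your highest dose. Check the other channels too, because sunitinib's spectrum is broad and it is excited well at 405 nm.

Spare fixed wells, including those antibody-free ones, can be stained straight away. Wells already labeled with a green secondary may restain weakly, so use fresh ones for quantification. I wouldn't try to salvage the green images by subtraction, since drug loading varies between cells and can overlap real LC3 puncta. That also applies to any treated wild-type cells you have counted.

For the repeat, run wild-type and knockout MEFs with DMSO or sunitinib, each with and without 100 nM bafilomycin for the last two hours, because sunitinib can raise LC3 by impairing lysosomal clearance. If imaging remains troublesome, an LC3-II blot of the same conditions avoids the drug's fluorescence altogether.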